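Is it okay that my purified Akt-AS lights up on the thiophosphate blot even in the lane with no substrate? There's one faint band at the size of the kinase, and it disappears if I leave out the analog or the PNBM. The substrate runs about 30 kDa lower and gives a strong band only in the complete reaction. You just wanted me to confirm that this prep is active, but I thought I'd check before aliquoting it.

Yes, that's fine, and you can go ahead and aliquot. The faint band is almost certainly a little autophosphorylation, which is common with purified kinases. Its dependence on both analog and PNBM shows that it's real thiophosphorylation, and the strong substrate band only in the complete reaction confirms that the prep is active. With 30 kDa between them, it won't interfere with your readout.

Make single-use aliquots on ice, ideally in buffer with about 10% glycerol, then snap freeze and store at −80 °C. Save the blot with the prep date and concentration as a reference for future batches, and keep including the no-substrate lane, especially if you later test a substrate that runs close to Akt.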